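Dear colleague,

A protein engineer would naturally assume that a hormone receptor redesigned for a new chemical has forgotten the old one. One such plant receptor still responds weakly to its hormone at high doses, probably through lingering affinity, and so trips the wrong switch in cells.

Speech researchers can make a similar assumption when they set software to cancel the variation in a speaker's vowels. Much can still reach the headphones, probably through processing errors, so persistent corrections needn't be independent of hearing. In both cases, different as the mechanisms are, something declared gone is merely reduced.

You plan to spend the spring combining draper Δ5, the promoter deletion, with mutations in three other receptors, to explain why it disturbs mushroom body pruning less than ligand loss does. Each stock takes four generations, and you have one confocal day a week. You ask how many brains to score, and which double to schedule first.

Your whole calendar depends on one unmeasured zero. When a disabled part still works a little, the outcome seems not to need it, and replication only makes that mistake more precise. Δ5 is your cancellation setting, and the Draper it still makes is the signal reaching the headphones. You could spend months explaining a gap that the allele created.

Most Δ5 mushroom bodies prune normally, but a coding null affects every one. So schedule that null first, and verify protein loss in pupal brains. Score it with Δ5, the ligand null and wild type, recording penetrance and severity, and confirm with rescue. If it matches the ligand null, cancel the doubles. If it stays milder, build them on the null and choose your sample size from the remaining gap.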